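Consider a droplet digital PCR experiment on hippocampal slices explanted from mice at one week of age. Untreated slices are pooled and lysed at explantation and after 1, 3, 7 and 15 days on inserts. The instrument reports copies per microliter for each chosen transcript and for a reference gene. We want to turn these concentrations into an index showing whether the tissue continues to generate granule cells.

Most people would start with NeuroD1, since it identifies differentiating progenitors in vivo. But write out what the lysate contains:

Total copies = N × a + B.

Here N is the number of cells at the stage of interest, a is their average copy number, and B is the contribution from all other cells. The total is proportional to N if a is stable and B is negligible.

In cultured slices, NeuroD1 totals can stay level for two weeks while neuron production falls about tenfold, so those conditions cannot be assumed. Maturing cells might increase B, though this is conjecture. Counting molecules more precisely cannot separate the terms.

It follows that the target must be chosen for its agreement with cell counts. Use DCX, adding Hes5 if possible. Calculate R = target copies/reference copies, then 100 × R/R₀, where R₀ is the geometric mean ratio at explantation. Expect roughly 50% or slightly less by day 3, and 20–30% later. This index understates the loss and has limited validation, so check it against BrdU/Prox1 counts in sister slices labeled early and a week later.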